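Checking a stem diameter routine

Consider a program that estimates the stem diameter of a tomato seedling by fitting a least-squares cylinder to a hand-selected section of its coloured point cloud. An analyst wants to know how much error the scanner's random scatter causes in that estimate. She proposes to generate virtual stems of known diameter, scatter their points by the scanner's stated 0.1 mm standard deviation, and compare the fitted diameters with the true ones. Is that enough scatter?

Scanned points are surface positions plus instrument error, so a simulation of measurement should reproduce that error. Much larger displacements belong to another task, training an organ segmentation network on a few young tomato clouds with colour and normals. There, realistic jitter barely helps and 4-11% of plant height largely prevents overfitting. This routine fits each hand-selected section afresh and has no training stage to benefit. The analyst should add Gaussian scatter of 0.1 mm as proposed, fit the cylinders, and report the mean and standard deviation of the diameter errors.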